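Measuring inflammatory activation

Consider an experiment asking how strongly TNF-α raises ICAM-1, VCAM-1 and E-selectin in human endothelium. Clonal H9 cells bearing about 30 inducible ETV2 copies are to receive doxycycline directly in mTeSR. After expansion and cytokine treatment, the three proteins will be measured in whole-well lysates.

Inducing in mTeSR can leave roughly one cell in five non-endothelial, distorting responses measured in lysates. DMEM/F12 alone gives higher purity, which added insulin erodes. As findings are mixed across laboratories, try all three conditions on your clone, giving nearly confluent cells 1 µg/mL doxycycline for three days. Compare CD31+CD144+ percentages and yields per seeded cell. Keep mTeSR unless DMEM/F12 alone proves purer with adequate yield. If it does, switch, accept the thinning and regrow the cells in the serum-free endothelial medium hECSR before adding TNF-α.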